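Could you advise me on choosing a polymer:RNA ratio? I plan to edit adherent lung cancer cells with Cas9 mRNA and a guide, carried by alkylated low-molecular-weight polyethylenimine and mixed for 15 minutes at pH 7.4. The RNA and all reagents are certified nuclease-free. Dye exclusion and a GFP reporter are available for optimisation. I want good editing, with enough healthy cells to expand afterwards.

Most people would worry first about RNase in the reagents, but your certified stocks take care of that. My concern is that your handiest assays report how much is bound and how much is expressed, and neither reports the physical state of what you add. A suspension can have enough coating to hold its payload and too little to stay dispersed. The resulting lumps probably fall onto attached cells and overdose them, which raises output and injury together.

Your dye assay would therefore nominate a low ratio, and GFP might enthusiastically confirm it, leaving you with the preparation that kills most cells for perhaps only a modest gain in editing.

With greasy polycations like yours, a low ratio can aggregate and be harsher and brighter than a much higher one, even with essentially complete encapsulation and a zeta potential over +40 mV. Find where binding levels off, then prepare that ratio and roughly two, four and eight times it at a fixed RNA dose. Size every one after your 15 minutes, since even double the threshold can aggregate. Remake any micron-sized preparation at about pH 5.4 with the same composition, including buffer-only and polymer-only wells. If it shrinks and the cells recover, aggregation is implicated. Then choose among the dispersed, well-tolerated ratios by editing itself. Acidic mixing can cost editing, so for the working protocol try more polymer first.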